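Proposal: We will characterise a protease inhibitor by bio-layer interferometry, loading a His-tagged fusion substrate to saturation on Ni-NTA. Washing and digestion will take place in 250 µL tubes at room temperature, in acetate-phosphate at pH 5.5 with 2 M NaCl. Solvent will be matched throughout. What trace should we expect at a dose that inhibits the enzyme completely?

Review: Your readout is loss from a surface, and you treat the surrounding volume as incidental. Yet volume determines whether released molecules become concentrated enough to act on their source. Cultured breast cancer cells offer an example: in unchanged medium their estradiol response fades, probably as their secretions mount up.

Your system releases uncut substrate, because the tag binds weakly in acid. Here a build-up would help, and the tube is too large to provide it. Expect the fully inhibited trace to keep falling, at roughly 2.5% per minute. Uncorrected, that would look like residual activity, and you would undersell the inhibitor.

In a 4 µL drop of this buffer, net leaching essentially stops. The likely reason is that freed protein binds again, whereas cleaved fragments have no tag to do so. Please keep one 60-second tube wash, accepting its decline, and follow it with 30 seconds in a fresh drop containing the matched solvent. Replace this with 4 µL of enzyme and inhibitor, and fit about 2 to 10 seconds. Expect a level baseline after the transfer settles, and verify that complete inhibition leaves it nearly flat.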